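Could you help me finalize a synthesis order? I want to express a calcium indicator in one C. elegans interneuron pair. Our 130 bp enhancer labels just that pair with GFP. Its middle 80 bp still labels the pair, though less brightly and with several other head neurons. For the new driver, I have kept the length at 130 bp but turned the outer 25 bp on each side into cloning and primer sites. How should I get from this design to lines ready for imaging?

The usual approach is to treat everything outside a working core as free space, but your truncation only tested removing those ends. Replacing them creates different spacing and junctions, and could silence the driver completely. The dimmer, broader pattern already suggests that they contribute to regulation.

Order the native 130 bp with your added sites outside it, keeping the tested promoter junction if possible. Verify its pattern with GFP before inserting the indicator.

If the sites must go inside, do this first:

1. Build GFP reporters with the left end, right end and both ends replaced at constant length, along with the matching deletions.

2. Score your pair and other neurons separately, alongside the intact enhancer, in several independent lines carrying a transformation marker.

3. If a replacement is silent while its deletion works, try an unrelated replacement and intermediate native truncations before blaming an accidental repressor site.

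4. Make indicator lines only from a design that retains both brightness and specificity.

There is too little evidence to say how often such redesigns fail, so test the exact sequence you intend to use.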